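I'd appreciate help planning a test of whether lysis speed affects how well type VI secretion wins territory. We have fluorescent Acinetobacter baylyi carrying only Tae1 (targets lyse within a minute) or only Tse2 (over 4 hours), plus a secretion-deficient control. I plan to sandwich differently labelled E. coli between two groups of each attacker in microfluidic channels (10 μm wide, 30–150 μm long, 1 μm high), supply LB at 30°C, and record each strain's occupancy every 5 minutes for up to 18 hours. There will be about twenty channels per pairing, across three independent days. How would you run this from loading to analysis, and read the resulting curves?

I'll start with the competing clocks. A packed channel holds roughly 150 to 1,000 cells, with about ten along each front, doubling every 30 to 60 minutes. Tae1 victims vanish well within one generation, exposing fresh targets. Tse2 victims persist for four or more generations, and since the weapon reaches only about a cell width, a layer or two should shield the E. coli behind them.

Could anything run out? Nutrients diffuse the 75 μm to the longest channel's centre in roughly ten seconds, so LB flowing past both ends should sustain growth. Oxygen has a much smaller reserve, but a PDMS roof replenishes it.

I also wonder whether the monolayer could manufacture the difference. For that, attackers on an open surface would have to bypass corpses about as fast as they make them. But dense colonies are jammed too, and corpses form exactly where contact occurs. Confinement may enlarge the difference, but it is unlikely to create it.

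I'd therefore go ahead, loading exponential-phase E. coli first, then attackers from both ends, and keeping channels with proper sandwiches and comparable lengths and starting fractions. I'd perfuse LB with propidium iodide and image phase contrast and fluorescence, adding a short movie at intervals of a few seconds to capture lysis. Intoxicated cells can stay fluorescent and exclude the dye, so I'd also score growth arrest. From confluence onward, I'd plot attacker, growing target and arrested target areas, comparing slopes and final occupancy with the secretion-deficient control, which captures growth and pushing alone. I expect Tae1 occupancy to climb, often towards takeover, while Tse2 stalls or loses ground, closer to the control. Intact, nongrowing cells lining the Tse2 fronts would show that the attacks land but slow clearance prevents territorial gain.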